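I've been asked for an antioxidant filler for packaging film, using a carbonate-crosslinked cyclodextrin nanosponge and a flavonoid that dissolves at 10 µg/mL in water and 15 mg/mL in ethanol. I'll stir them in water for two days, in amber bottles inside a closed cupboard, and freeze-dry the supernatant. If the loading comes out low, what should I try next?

Photodegradation would be most people's first suspect, but these bottles never see light. What interests me more is that I'm choosing a liquid for how well it promotes binding, although it barely dissolves the guest. An insoluble host probably admits only dissolved molecules, so favourable binding may achieve little when so few are available. Here nearly all the flavonoid would sit outside the network as crystals, and any loaded particles that settled would be thrown away. I could wrongly dismiss the nanosponge as a poor filler.

So I'd try dissolving the flavonoid completely. Soaking in ethanol and filtering can give about ten times the loading of the aqueous routine, though the evidence is narrow. After checking that the polymer neither dissolves nor turns sticky, I'll stir 5 mg/mL of it with 10 mg/mL flavonoid in absolute ethanol for 48 hours in the dark. Then I'll filter, dry for three days at 25 °C, and assay it against solids collected likewise from water and 50% ethanol.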